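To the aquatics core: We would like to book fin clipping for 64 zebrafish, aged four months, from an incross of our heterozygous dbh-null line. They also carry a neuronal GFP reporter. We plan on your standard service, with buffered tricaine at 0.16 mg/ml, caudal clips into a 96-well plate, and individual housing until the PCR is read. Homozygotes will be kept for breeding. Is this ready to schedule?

Thanks for including the cross. It tells us that one standard treatment would be applied to animals that look alike but may differ in what they can withstand. In a group like that, a run of good recoveries is weak reassurance, and adjusting after the first sign of trouble means that the vulnerable animals have already paid for it.

About 48 of your fish should be wild type or heterozygous. The remaining 16 or so are both the ones you want and the ones at risk, so we could return a full plate of genotypes and few living mutants.

Adult dbh homozygotes often die after our standard 0.16 mg/ml, whereas they survive 0.08 mg/ml. Nobody knows why, and the lower figure is a working value from one laboratory. Please amend the booking to 0.08 mg/ml for all 64. We will mix 4 ml of buffered 4 mg/ml stock with 196 ml of system water and reserve a longer slot for slower induction. Any fish that stays responsive will recover unclipped while we consult the veterinarian. Clipped fish will go directly into fresh water, with checks later that day and the next morning.

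Homozygous adults also sometimes die during or soon after mating. Keep heterozygotes to carry the line, and when you breed homozygotes, hold spares, handle them little and check them afterward.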